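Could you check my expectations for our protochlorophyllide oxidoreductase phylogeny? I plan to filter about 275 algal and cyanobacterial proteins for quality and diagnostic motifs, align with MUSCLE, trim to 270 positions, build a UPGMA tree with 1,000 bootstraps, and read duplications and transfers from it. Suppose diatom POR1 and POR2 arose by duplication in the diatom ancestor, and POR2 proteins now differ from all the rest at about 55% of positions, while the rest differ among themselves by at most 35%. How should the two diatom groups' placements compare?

Let's draw the true history first: one duplication in the diatom ancestor, giving POR1 and POR2 as sister groups, with a much longer branch leading to POR2. Now we ask whether the tree-building method can recover that drawing.

UPGMA repeatedly joins the two clusters with the smallest average distance and puts every tip equally far from the root. It therefore assumes that all lineages evolve at the same rate. Modest rate differences would be tolerable if POR1 and POR2 remained closer to each other than to anything else. Here, though, POR1 differs from its true sister by 55%, and from even the most distant cyanobacterial protein by at most 35%.

So let's run the clustering. Using uncorrected distances, everything except POR2 has joined by a node height of 0.175, while POR2 joins only at about 0.275. Correcting for multiple substitutions widens that gap. Would bootstrapping warn us? With 270 positions, the sampling error on a distance is roughly three percentage points, against a gap of at least twenty. Nearly every replicate will repeat the same misplacement.

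We should therefore expect POR1 to sit within the main tree, probably beside related algal sequences, and POR2 to fall at the base, outside all the others, including the cyanobacteria. That separation will probably have support near 100%. The two groups won't appear as sisters, and we could easily misread POR2 as an ancient paralog or a transfer from an unsampled donor. To infer duplications and transfers, we should use maximum likelihood or Bayesian inference with unconstrained branch lengths and among-site rate variation, rooted on the cyanobacteria. Because such a long branch can still be misplaced, we should also try a site-heterogeneous model and test a tree constraining POR1 and POR2 as sisters before reconciling with the species tree.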